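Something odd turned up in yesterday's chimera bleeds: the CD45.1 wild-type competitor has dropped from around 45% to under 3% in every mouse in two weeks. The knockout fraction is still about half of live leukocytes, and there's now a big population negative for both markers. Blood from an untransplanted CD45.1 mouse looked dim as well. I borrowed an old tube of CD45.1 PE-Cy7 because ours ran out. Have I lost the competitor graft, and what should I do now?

Your graft is almost certainly fine, and the borrowed antibody is the likely culprit. The untransplanted CD45.1 blood was dim too, and the missing competitor is accounted for by the new double-negative population. Had those cells really gone, the knockout fraction should have risen toward 100% instead of staying at half.

Open yesterday's files and look at the double-negative cells in the PE channel, ideally uncompensated. PE-Cy7 degrades with age, light and fixation, losing its far-red signal and gaining PE emission. Extra PE signal in those cells and in the CD45.1 control would point to tandem breakdown, although this is harder to see if your panel has another PE reagent. If there is none, the antibody may have lost activity or be more dilute than yours. A cytometer problem is less likely, and the day's QC beads and detector settings should settle that.

To confirm, stain any leftover blood, or small samples from two or three chimeras when your bleeding limits allow, with fresh, titrated anti-CD45.1. Clone A20 on any fluorochrome that fits your panel will do. Fresh blood is best, because the old antibody may block the new one on cells already stained. Run CD45.1 and CD45.2 control blood alongside, comparing the old and new tubes, and make a new compensation control from the actual tube you use, since tandem spillover varies between lots. I'd expect the competitor to return to about 45%. If the control is bright but the double negatives persist, use pan-CD45 and Ter119 to check for unlysed red cells or debris in your gate.

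Meanwhile, keep the mice on schedule. Yesterday's CD45.2 percentages are probably usable, but treat the double negatives as only a rough estimate of the competitor, and don't trust anything measured in PE. Store the replacement dark at 4°C and never freeze it.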